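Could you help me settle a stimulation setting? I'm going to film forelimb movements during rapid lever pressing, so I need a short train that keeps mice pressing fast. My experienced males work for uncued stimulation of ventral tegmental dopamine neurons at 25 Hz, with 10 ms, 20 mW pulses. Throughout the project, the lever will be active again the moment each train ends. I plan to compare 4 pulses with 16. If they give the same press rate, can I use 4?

Yes, that comparison answers your question.

Matching rates are a problem when someone takes them to mean that two trains are equally reinforcing. Mice like yours press similarly for 4 and 16 pulses with immediate re-arming, but with a 1 s lockout after each train they keep pressing for 16 and fall to floor for 4. Anyone ranking those rewards should start near that lockout and, as outcomes aren't the same in every lab, check it against immediate re-arming on their own rig.

Your lever, though, will always re-arm at once, and fast pressing on that schedule is the very thing you need. Screening with a lockout could make you reject a train that does your job perfectly well.

Here is how I would proceed:

1. Bring the mice to stable pressing in the filming chamber, using the lever and schedule you will record with.
2. Give each mouse both train lengths, counterbalancing which comes first. Hold power, pulse width, frequency and session length constant.
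3. Record the time of every press and every train. Compare presses, since the number of trains a mouse can collect depends partly on how long each lasts.
4. Calculate press rate outside stimulation by dividing the presses made between trains by the total time between trains. Look at the overall rate too, because that is what your camera will capture.
5. Confirm that 4 pulses matches 16 in your animals and gives the pace you need for filming.
6. Describe the choice in your methods as a short train that sustained comparable pressing under immediate re-arming. That statement makes no claim about equal reward value, and your movement analysis needs none.

If the rates match, set the stimulator to 4 pulses, leave the schedule as it is, and start filming.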